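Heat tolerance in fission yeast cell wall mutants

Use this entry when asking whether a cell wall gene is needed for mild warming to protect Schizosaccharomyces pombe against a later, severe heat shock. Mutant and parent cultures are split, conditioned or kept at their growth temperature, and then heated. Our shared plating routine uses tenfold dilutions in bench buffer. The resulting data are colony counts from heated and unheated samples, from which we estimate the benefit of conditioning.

1. Start with prototrophic strains carrying matched markers, so that nutritional differences are not mistaken for effects of the gene.
2. Establish whether dilution kills the cells, as this check matters most. Dilute each strain into bench buffer, fresh growth medium and 1 M sorbitol. Leave the tubes for 20 minutes or your longest handling time, plate, and divide each count by the medium count. Trehalose-deficient Candida can die in PBS, apparently from hypoosmotic shock. Extending that concern to wall mutants is a precaution, so let your own recoveries decide.
3. Repeat the check on conditioned cells, heated cells and cells given both treatments. With d as the fraction surviving dilution, apparent survival = actual survival × d(heated)/d(unheated). The unheated control removes the loss only when those fractions are equal. Heat damage or conditioning could change them, producing a false benefit or hiding a real one in every replicate.
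4. Adopt one validated diluent for both strains, including all washes. Choose sterile 1 M sorbitol unless it recovers cells poorly. Bench buffer is acceptable if recovery is unaffected in every group.
5. Set the heat exposure separately for each strain. The mutant may need a milder challenge to leave room for survival to rise or fall measurably.
6. Dilute and plate without delay. Starting at 10⁷ cells/ml, four successive transfers of 100 µl into 900 µl yield roughly 100 colonies from 100 µl. Spread earlier tubes too for heated samples, which contain fewer live cells.
7. Normalize each heated count to its matching unheated count. Then compare conditioned with unconditioned survival within each strain at the same exposure, so that only the pretreatment differs.
8. Repeat any older experiment done in a buffer that fails the check before calling the gene dispensable. There is no standard correction, and the direction of the effect could change.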